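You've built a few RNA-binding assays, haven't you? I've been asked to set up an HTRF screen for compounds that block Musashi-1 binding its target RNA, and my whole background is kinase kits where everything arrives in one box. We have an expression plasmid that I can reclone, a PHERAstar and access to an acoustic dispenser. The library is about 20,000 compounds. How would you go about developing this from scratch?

I haven't worked at a bench myself, but I'd build this from His-tagged Musashi-1, terbium anti-His, a short biotinylated RNA and streptavidin-d2. It reads like your kinase kits, with inhibitors lowering the signal.

1. Express the two RNA recognition motifs, roughly residues 1 to 200, in E. coli. Purify by nickel with a 1 M salt wash, then heparin or size exclusion. An A260/A280 near 0.6 shows you've removed bacterial RNA. Freeze single-use aliquots.

2. Order a published Musashi-binding RNA of about 15 nucleotides, HPLC purified, in biotinylated and unlabeled forms, plus matching binding-site mutants.

3. Start with RNase-free 20 mM HEPES pH 7.4, 100 mM NaCl, 0.01% Tween and 0.05% BSA, using 10 to 20 µL in white low-volume 384-well plates. Use the HTRF module, with a 60 µs delay and 400 µs integration, and take the 665/620 ratio.

4. Cross-titrate protein and RNA from 1 to 200 nM, with about 1 nM antibody and one streptavidin tetramer per four RNAs. Choose concentrations at or below the apparent Kd that give at least a fivefold window. Falling signal at the top usually means you've exceeded the detection reagents.

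5. Confirm that unlabeled target competes much better than mutant, and that biotinylated mutant gives little signal. If either test fails, try Cy5-labeled RNA without streptavidin, even if it's dimmer. Streptavidin detection can give bright, nonspecific signal with basic peptides and RNA, though Musashi may well be fine. Check stability over four hours and tolerance up to 2% DMSO.

6. Dispense compounds acoustically for 10 to 20 µM final, backfilling controls with DMSO. Add protein for 20 minutes, then RNA and detection reagents, and read once stable, usually after an hour or two.

7. Pilot 1,000 compounds twice, with excess unlabeled RNA as the low control. With Z′ above 0.5, run the full 63 or so plates on single reagent lots.

8. Retest hits in dose response, counterscreen against a biotinylated His peptide and an unrelated RNA-binding protein, and confirm by polarization or gel shift.

If solubility or the window is poor, move the tag or try GST with anti-GST, though its dimerization can inflate apparent affinity. If reagent costs bite, far-red polarization is a cheaper primary.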